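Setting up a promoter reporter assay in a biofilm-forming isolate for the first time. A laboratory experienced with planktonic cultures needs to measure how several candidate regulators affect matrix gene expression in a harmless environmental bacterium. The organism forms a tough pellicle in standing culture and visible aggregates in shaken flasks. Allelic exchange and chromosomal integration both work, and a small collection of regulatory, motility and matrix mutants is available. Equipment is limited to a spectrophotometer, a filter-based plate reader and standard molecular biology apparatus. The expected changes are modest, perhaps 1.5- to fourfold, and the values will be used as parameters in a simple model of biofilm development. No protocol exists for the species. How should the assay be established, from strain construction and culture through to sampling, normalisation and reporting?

Use a single-copy lacZ fusion in the matrix-producing wild type, harvest whole cultures, and normalise activity to protein. A matrix mutant would be easier to handle, but losing the matrix can change a regulator's apparent effect, even when mutant and control share the deletion, because the two mutations may interact. Take the model's values from matrix-intact strains grown under the conditions you are modelling.

Clone the entire upstream intergenic region, typically 300 to 500 bp, ahead of lacZ with its own ribosome binding site, and integrate it at a neutral site between terminators. Check first for native beta-galactosidase, and use gusA if it is substantial. Include promoterless and constitutive controls, make in-frame regulator deletions, complement them, and confirm that the reporter strain forms normal pellicles. If you want a matrix mutant for routine assays, it may prove fine, but first run wild type and regulator mutant in both backgrounds together and check that the fold changes agree closely for that regulator and promoter.

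Inoculate 2 mL standing cultures in identical tubes at about OD600 0.02 from young, well-dispersed precultures. Sacrifice separate tubes at four or five times from before pellicle formation to maturity, since a delay can resemble reduced expression. Use three tubes per point on each of at least three days.

Chill and pellet everything, including wall growth, then wash and resuspend in Z buffer without reducing agent. Disrupt by vortexing with 0.1 mm glass beads in one-minute bursts, cooling between them, or use lysozyme and a pestle if fragments persist. Establish in a pilot when further treatment releases no more activity or protein, for both the toughest and weakest pellicles. Remove a Bradford aliquot, add mercaptoethanol to 50 mM, and follow cleared lysate with about 0.7 mg/mL ONPG at 405 or 420 nm. Two dilutions should give proportional rates. If matrix protein is abundant, normalise to DNA from washed cells or to the constitutive control, after checking its stability.

Report activity per milligram of protein, total protein per tube, absolute differences, and fold changes with confidence intervals calculated on log values, treating days as replicates. Confirm the main effects by RT-qPCR. Because LacZ is stable and the values are population averages, fit the model to accumulation and growth together to estimate synthesis rates.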